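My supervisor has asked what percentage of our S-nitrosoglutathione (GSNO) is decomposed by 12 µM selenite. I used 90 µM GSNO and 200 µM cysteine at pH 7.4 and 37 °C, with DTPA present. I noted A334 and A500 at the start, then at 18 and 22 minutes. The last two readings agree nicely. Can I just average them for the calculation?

No, because that steady signal probably comes from secondary products. Your GSNO may be gone in about five minutes, with absorbance then rebounding enough to make the reaction look half finished, even after subtracting A500.

Repeat the run, scanning GSNO alone and then every 30 seconds for 30 minutes after adding selenite and cysteine. Plot A = A334 − A500, and report (A_start − A_min)/A_start with the time of the minimum. If the trace rises again, this is a lower bound. Inspect the spectra to see whether the 334 nm band disappeared.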